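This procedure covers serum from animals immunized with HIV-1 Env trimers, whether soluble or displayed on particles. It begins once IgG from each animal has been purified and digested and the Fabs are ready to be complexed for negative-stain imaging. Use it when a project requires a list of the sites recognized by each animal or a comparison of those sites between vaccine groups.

1. Use both the immunogen and a related, stable, native-like trimer that the animals never received. The immunogen alone can miss responses, notably at conserved gp41 sites.
2. Confirm that the second trimer conserves the sites of interest and binds the sera in ELISA, because an unrecognized probe adds little.
3. For every animal, incubate 0.5–1 mg of Fab overnight with 15 µg of each trimer separately, then purify by size exclusion. Keep conditions and particle counts comparable so that groups get equal chances of detection.
4. Record epitopes and disassembly for each probe, and take the union of epitopes as the animal's minimum repertoire. Both maps count, since the second trimer can miss gp120 responses.
5. Compare groups by probe and by union, because a gap on one probe may reflect detectability.
6. Repeat the matched complex when the probes disagree. Supporting evidence is limited, and sampling also varies.
7. Label negatives "not detected with these probes," and test important ones by competition or mutant binding, since two maps can still be incomplete.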